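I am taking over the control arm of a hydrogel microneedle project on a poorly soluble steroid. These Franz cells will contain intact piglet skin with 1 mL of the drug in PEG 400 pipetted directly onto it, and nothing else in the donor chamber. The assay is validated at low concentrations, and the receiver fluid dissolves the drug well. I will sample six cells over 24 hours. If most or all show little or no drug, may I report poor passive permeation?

Zeros under PEG 400 deserve a moment's thought in a microneedle project. When a hydrogel array is held by a light, loose weight, it can finish out of position and unswollen, and its cell then delivers nothing although others deliver well. Such a zero says little about the drug, and I would have to inspect the needles and reconsider how they were held.

My cells contain only skin and solution, however. There is no array to come loose, and the drug is in direct contact with the barrier I mean to test. PEG 400 carries little drug across skin without needles, so a low result is the expected one. The assay and receiver fluid are suitable for detecting what does cross. I can use the ordinary procedure.

1. I will check each piece of skin for damage, mount it with the outer surface upwards, and clamp the cell as usual.

2. I will fill the receiver, remove bubbles beneath the skin, start stirring, and let the skin surface settle at about 32 °C.

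3. I will take a blank sample, add the 1 mL dose, and cover the donor chamber.

4. At each time point, I will withdraw a fixed volume and replace it with fresh, warm receiver fluid.

5. I will calculate the cumulative amount as the current concentration times the receiver volume, plus the drug removed in all earlier samples, and divide by the exposed area.

6. I will report readings below the quantification limit as such and state that limit. If one cell is far above the rest, I will check it for a leak or damaged skin.

All sound cells will stay in the analysis, including those with no detectable drug. If they show little or nothing, I will report poor passive permeation from PEG 400 and use that as the baseline for the microneedle arm.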